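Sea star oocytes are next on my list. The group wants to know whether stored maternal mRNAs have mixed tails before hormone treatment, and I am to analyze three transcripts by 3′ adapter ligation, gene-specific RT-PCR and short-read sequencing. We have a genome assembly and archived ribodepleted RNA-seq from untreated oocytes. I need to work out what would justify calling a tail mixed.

Each tail read will be the product of ligation, reverse transcription, PCR, sequencing and trimming, so its letters reflect both the RNA and its handling. For sea anemone c-mos and cyclin, this kind of workflow puts U about level with A at the first tail position. Other methods give much less, which makes overcounting the best guess. That concerns egg-stage RNA with thymidine-ended priming and 35 cycles, so in sea stars it is something to anticipate and check.

Going back over my amplicons cannot exclude a bias they all share. The archived RNA-seq is stage-matched and avoids adapter-anchored, gene-specific PCR, so it offers a cheap check. For each transcript, I will pull reads crossing from UTR into tail and confirm the boundary on our assembly. Then I will divide each non-A count by the tails reaching that position. A few dozen reads can separate nearly half from a few percent, though RNA-seq has biases too.

I will call a tail mixed where both methods support it, and list any amplicon-only junction U as unresolved, with no mechanism attached.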